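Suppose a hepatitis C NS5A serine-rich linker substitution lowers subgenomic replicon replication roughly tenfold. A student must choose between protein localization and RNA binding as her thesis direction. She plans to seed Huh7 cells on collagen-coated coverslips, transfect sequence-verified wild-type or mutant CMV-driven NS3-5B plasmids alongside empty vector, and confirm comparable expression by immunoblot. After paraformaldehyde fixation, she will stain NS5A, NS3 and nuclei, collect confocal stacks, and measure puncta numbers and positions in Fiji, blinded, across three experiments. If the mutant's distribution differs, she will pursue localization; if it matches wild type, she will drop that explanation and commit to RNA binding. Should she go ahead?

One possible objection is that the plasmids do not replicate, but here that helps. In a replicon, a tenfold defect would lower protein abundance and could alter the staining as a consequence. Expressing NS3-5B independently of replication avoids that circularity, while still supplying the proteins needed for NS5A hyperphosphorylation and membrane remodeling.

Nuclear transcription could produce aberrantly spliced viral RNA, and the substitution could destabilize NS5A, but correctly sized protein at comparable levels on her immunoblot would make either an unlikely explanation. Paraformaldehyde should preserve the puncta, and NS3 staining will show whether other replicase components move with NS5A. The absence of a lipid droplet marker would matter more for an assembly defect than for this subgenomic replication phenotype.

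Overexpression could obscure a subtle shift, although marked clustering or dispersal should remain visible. But would the same redistribution occur with and without replication? Her defect arises where NS5A works with a genome that is being copied, whereas plasmid-made protein accumulates and forms puncta regardless of function. If the substitution misplaces active replication complexes, the plasmids could match and send her away from a real effect. Forced expression could also produce clustering that replicons never show. Equal immunoblot bands exclude neither possibility. Results with such expression systems vary between labs, so either outcome needs checking for this mutant.

A tenfold defect should leave some replicating cells to image, and the circularity can be handled by matching the impairment. Before choosing, she should image mutant and wild-type replicons beside two mutants in a separate region, such as domain II, confirming similarly reduced replication and protein at the imaging time. If only her mutant redistributes, localization is worth pursuing, although causation remains unproven. If the controls share the change, it may simply reflect low replication. The plasmids should complement that comparison.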